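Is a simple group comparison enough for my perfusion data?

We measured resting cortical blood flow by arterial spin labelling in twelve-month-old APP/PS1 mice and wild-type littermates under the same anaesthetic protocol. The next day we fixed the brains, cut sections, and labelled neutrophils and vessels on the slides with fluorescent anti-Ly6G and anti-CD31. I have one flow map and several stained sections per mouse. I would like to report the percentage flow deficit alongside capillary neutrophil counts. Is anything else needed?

A simple comparison is enough. Combining anti-Ly6G with flow measurements becomes a concern when living mice receive the antibody before the recording. As little as about 0.1 mg/kg can increase perfusion in an amyloid model, probably because neutrophils adhere less firmly. Controls have few plugged capillaries and gain little, so the deficit looks too small. That evidence is limited and not consistent between labs, so if you move to live labelling, check it with recordings before and after injection in both genotypes, including vehicle controls.

Your antibody first touched the tissue on a slide, after fixation. It had no opportunity to influence the flow maps, so analyse them in the standard way.

First, code the files to hide genotype. Exclude scans for motion or unstable physiology using the same criteria throughout.

Second, draw the same anatomical cortical region on every map and extract one mean flow value per mouse.

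Third, calculate the percentage deficit as 100 × (wild-type mean − transgenic mean)/(wild-type mean). Give a confidence interval, for example by bootstrapping animals, and plot the individual values. Welch's t-test will serve for two groups, or you can use a linear model if sex or scan batch belongs in the design.

Fourth, count Ly6G-positive cells inside CD31-positive capillaries in matched sections. Divide by the capillary length sampled, pool the sections to get one value per mouse, and compare the groups. Call these capillary neutrophil counts, since a fixed section does not show whether a cell was moving.

Finally, say in your methods that staining followed fixation. You can report the flow difference as the model's deficit under your anaesthetic conditions, with no antibody adjustment or additional cohort.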